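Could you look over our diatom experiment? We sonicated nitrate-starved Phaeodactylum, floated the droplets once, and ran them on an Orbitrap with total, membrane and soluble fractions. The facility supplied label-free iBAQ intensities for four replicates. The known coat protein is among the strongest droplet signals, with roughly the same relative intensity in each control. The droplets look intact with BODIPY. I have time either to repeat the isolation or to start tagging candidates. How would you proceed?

Start tagging. Intact droplets and a plentiful marker indicate usable material. A true coat protein can be unenriched after rough disruption, possibly because fractions mix, and measuring intensities would not undo that. Base no threshold on its ratio.

Divide each iBAQ value by its sample's total, average the droplet replicates, and rank consistently detected proteins. Skip obvious contaminants and clone from the top, including a few with flat ratios. Let neither starvation response nor predicted membrane anchors overrule that order. The approach is only lightly tested, so confirm each fusion against BODIPY.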